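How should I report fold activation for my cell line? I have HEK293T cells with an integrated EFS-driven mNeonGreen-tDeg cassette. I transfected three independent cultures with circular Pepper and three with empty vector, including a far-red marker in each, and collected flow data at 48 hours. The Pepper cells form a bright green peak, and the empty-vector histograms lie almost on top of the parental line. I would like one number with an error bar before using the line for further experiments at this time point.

You can use the ordinary ratio of means and keep your cell line.

The promoter becomes a concern with tDeg when cells produce reporter faster than they can remove it. That can happen with EFS in transient HEK293T transfections, where the sign is a bright population without Pepper and only around twofold activation. The remedy in that case is to try UbC and miniCMV.

Your empty-vector cells almost coincide with the parental line, however. Unbound reporter is therefore not accumulating appreciably, and the bright Pepper peak shows that enough is being made. Expression is already in the useful range, so proceed with the analysis.

1. Gate live single cells in the same way in every sample. Check compensation and confirm that the bright peak is on scale.

2. Apply the same far-red gate to the Pepper and empty-vector samples. This keeps cells that missed the transfection from diluting the response.

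3. Export the mean green fluorescence for each culture on a linear scale, using the same kind of mean throughout.

4. Calculate activation as mean with Pepper divided by mean with empty vector. If the cultures were run as matched pairs, calculate one ratio per pair and report their mean and standard deviation. Otherwise, divide the group means and propagate the uncertainty from both groups. The cultures are your replicates, however many cells you recorded.

5. State whether you subtracted autofluorescence. I would use the unsubtracted ratio here, because subtracting the parental value leaves a denominator near zero and produces a large, unstable number.

6. Show the parental, empty-vector and Pepper histograms together, and give the promoter, integration status and readout time in the legend.

Then go ahead with your experiments at 48 hours, including an empty-vector sample in each run as usual.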